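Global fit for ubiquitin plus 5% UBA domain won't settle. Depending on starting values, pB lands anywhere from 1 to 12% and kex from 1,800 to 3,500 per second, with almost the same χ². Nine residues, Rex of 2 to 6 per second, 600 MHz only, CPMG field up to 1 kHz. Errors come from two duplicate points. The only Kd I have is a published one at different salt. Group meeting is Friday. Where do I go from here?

You're most likely in fast exchange, where CPMG determines only the product pApBΔω², so pB needs an independent measurement.

1. Run an HSQC titration towards saturation in your CPMG buffer, at the same temperature. Eight to ten points take a day and give Kd and Δω.
2. Fix those Δω values and refit, checking pB against your sample's fractional peak shifts. If 5% is the molar ratio, pB cannot exceed 5% for 1:1 binding.
3. Pool duplicate errors across residues, set a floor of about 2%, and plot χ² against fixed kex.
4. If kex stays loose, add R1ρ, since 1 kHz barely approaches the plateau. A second field alone probably won't resolve pB.

For Friday, show the titration and χ² profile, and report kex as a range.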